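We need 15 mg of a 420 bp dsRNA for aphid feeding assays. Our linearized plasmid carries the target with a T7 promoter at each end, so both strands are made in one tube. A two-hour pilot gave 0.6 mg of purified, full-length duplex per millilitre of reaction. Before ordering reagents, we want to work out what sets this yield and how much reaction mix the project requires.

Simply dividing 15 by 0.6 gives 25 mL, probably several times more than necessary, because it treats the template's yield as fixed.

Each duplex needs two transcripts made in opposite directions. With one target copy, their polymerases share a track and presumably interfere. Separating them requires two copies, with promoters pointing outward from a spacer of about 225 bp. The leftward promoter reads one strand and the rightward promoter reads the other, so the copies must be direct repeats to give complementary RNAs. Expect roughly three to seven times the yield, implying about 4 to 8 mL.

Each transcript must also end. Three tandem terminators beyond each copy leave uneven tails, so digest with RNase T1 alongside DNase before purifying. This combination gives fewer apparent multimers than run-off ends.

The evidence is narrow, so pilot the backbone-linearized plasmid at 250 fmol per 20 µL for two hours at 37°C. Then calculate:

Reaction volume (mL) = 15 mg ÷ (purified mg per mL of reaction × full-length fraction on a native gel).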